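"This label doesn't work in the cerebellum" is a tempting verdict when Purkinje cells stay dark after injection of a fluorescent vector and the dilute driver that activates it. But a hippocampal dilution supplies at least thirty times too little driver for them. Settings fitted to an easy responder can make a demanding one seem incapable.

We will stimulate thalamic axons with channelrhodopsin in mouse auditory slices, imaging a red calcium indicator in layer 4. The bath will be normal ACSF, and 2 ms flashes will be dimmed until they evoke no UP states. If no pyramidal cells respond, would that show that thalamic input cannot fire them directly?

The light, like that dilution, is fitted to a different responder. Bursts may come cheaply while pyramidal cells, like Purkinje cells, need more, giving a false negative. Brighter flashes alone, however, would add network-driven spikes.

With electrical stimulation, UP states often begin before short-latency spiking, so weakening the input loses direct targets. That evidence is slender and may not extend to light.

1. Patch cells across several intensities, comparing spike and burst thresholds.
2. Unless reliable direct spikes come much earlier, choose light that consistently evokes UP states.
3. Apply ACSF containing 4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate.
4. Map once bursts are abolished with the early field potential preserved, allowing that high divalents can still hide some responders.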